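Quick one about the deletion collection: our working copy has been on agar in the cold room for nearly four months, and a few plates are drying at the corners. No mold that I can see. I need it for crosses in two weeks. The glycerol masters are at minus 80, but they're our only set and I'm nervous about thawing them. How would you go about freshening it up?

I'd repin from the agar copy now and leave the masters frozen. Yeast usually survives four cold months well, though E. coli is less dependable.

- Pin onto fresh rich agar with the usual selection, and grow for two days at 30°C for yeast or overnight at 37°C for E. coli.
- Compare growth with the plate map, especially at the corners, and hand-streak missing strains from the old plates.
- Repin a few days before crossing to even out colony sizes.

For anything still missing, keep the master plate on dry ice and scrape just that well with a sterile tip, without thawing. While the copy is fresh, make a second frozen set in 15% glycerol so the masters are no longer your only backup.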